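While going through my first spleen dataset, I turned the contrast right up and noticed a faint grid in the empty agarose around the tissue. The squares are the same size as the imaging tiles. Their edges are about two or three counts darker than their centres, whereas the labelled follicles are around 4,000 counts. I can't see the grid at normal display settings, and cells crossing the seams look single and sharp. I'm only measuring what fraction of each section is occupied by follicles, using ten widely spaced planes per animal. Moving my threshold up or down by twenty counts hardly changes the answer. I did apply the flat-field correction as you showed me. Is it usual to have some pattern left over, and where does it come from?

Yes, a faint residual grid is entirely usual, and yours is harmless. Two or three counts is less than 0.1% of your follicle signal, and your threshold test already covers a variation several times larger. Single, sharp cells across the seams also show that the stitching is good.

The pattern arises because the microscope excites and collects light a little less efficiently at the edges of each tile. Flat-field correction removes nearly all of this, but a trace can remain for a few reasons:

- The correction is an estimate, often dominated by bright tissue, so it fits dim agarose less exactly.
- Much of the signal in empty agarose is detector offset or stray light, and a small error in subtracting that leaves a tile-shaped pattern.
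- Overlapping edges are scanned twice, which can slightly bleach any background fluorescence.

There is no need to reprocess or reimage. Carry on with your ten planes per animal, keeping the acquisition settings and thresholding rule consistent, and use the tissue outline as your denominator so that agarose is excluded. Save an overlay of the masks for each animal as a quick visual check. The correction would only be worth revisiting if a future dataset showed the grid within the tissue at normal contrast, or if the follicle masks began following tile edges.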